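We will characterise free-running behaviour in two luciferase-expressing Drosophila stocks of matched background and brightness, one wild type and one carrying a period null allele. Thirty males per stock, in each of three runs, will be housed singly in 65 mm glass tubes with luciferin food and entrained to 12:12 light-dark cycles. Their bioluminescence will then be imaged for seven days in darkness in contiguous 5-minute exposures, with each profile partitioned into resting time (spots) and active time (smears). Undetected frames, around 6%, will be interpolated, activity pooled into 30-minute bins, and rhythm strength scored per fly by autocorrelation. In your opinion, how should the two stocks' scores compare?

Wild-type flies should keep a roughly 24-hour activity rhythm in darkness, while period nulls should lose it. Scoring smears could hide that difference if it blurred active and resting phases together or missed most movement. However, those phases last hours, and each 30-minute bin pools six exposures, so errors in individual frames largely average out. Even if the undetected 6% are mostly faint, moving flies, interpolating them should only trim the amplitude, and matched brightness gives both stocks similar detection limits. The expected difference holds: wild types should score clearly higher, with autocorrelation peaks near 24 hours, while most nulls should score near noise.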